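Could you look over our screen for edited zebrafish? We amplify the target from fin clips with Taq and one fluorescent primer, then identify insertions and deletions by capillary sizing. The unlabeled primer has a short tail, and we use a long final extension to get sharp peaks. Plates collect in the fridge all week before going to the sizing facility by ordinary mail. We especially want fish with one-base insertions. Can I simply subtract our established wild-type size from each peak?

With that handling, subtraction could turn wild-type fish into apparent insertion carriers. Taq survives cycling and can add a second untemplated base after the usual A, slowly in the fridge and faster in the mail. Partial conversion mimics a heterozygote, and complete conversion mimics a homozygous insertion.

The essential change is to stop the enzyme as each plate finishes. Add EDTA to about 3 mM, enough to bind the magnesium, or add three volumes of formamide. Freezing at −20°C also works if the shipment stays frozen.

Your primer tail and long extension encourage the unwanted addition too. Keep only enough extension and enzyme to eliminate the peak one base short, and try an untailed primer if trouble continues.

Evidence for this effect comes from limited STR work, so check your amplicon. Have a wild-type reaction sized fresh, then send treated and untreated portions through your usual routine. Growth of the longer peak only in the untreated portion implicates Taq. Include wild-type DNA on every plate, and reamplify earlier insertion candidates before breeding them.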